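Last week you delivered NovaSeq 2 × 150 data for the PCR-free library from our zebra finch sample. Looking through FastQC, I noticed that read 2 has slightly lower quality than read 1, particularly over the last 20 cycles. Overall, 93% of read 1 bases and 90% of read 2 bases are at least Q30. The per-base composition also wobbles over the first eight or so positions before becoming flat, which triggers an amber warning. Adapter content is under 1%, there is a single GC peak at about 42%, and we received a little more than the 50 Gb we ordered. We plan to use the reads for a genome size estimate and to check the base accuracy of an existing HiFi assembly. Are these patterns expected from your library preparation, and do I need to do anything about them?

Yes, both patterns are expected, and the data are good to use. Read 2 normally scores slightly lower because the clusters have been through more chemistry, and the early wobble reflects mild sequence bias in fragmentation and ligation, so it needs no clipping. Your yield gives roughly 40× coverage, enough for both jobs.

1. Run fastp with paired-end adapter detection and poly-G trimming, without aggressive quality trimming.
2. Count 21-mers with meryl and run GenomeScope 2, expecting about 1.0 to 1.2 Gb. Keep the maximum k-mer count high so that repeats are included.
3. Give the same database to Merqury for assembly QV and completeness. If the reads and assembly come from different birds, real variants will count as errors and understate the accuracy.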